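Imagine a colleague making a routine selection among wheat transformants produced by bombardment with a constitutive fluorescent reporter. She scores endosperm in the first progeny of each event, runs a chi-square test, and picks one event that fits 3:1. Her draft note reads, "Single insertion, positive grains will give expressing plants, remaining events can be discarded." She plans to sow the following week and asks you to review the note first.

The scoring supports a narrower statement, which is that the event behaves as though one locus expresses in endosperm and that its positive grains are carriers.

"Single insertion" should come out unless a Southern blot supports it, as events with this ratio often contain several.

The more costly error is the promise of expressing plants. No seedling has been examined. In bombarded wheat, endosperm can fluoresce while the seedling from that grain stays dark, and now and then this affects an event's entire progeny. The reason has not been established, and a Mendelian ratio offers no assurance against it. Discarding the other events would leave her with no fallback.

She should use the week before sowing to germinate roughly 30 positive grains from each of several events, together with some negative grains and wild-type controls, and then record seedling fluorescence by event. Full agreement among the positives would justify her endosperm sort, backed by spot checks. A handful of dark seedlings would mean selecting at the seedling stage, and a dark majority would mean switching events.

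Return the note for revision, and have her retain the other events until those scores are in.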